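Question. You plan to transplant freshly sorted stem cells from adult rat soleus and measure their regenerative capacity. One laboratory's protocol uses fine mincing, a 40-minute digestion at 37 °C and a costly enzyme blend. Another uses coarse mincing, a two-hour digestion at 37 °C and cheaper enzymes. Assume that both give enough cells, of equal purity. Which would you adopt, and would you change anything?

Model answer. The protocols differ in how long living cells are exposed to a preparative treatment. Cells actively respond to such treatments, and can lose the property being sought. For example, brief drug treatment to stall ribosomes preserves their association with a regulatory protein, whereas stronger, longer treatment reduces it, probably by provoking a stress response.

Here the treatment is digestion and the vulnerable property is potency. The longer protocol may yield equally pure cells that graft less well, leading us to underestimate the muscle's stem cells.

In mice, digestion itself activates p38 and JNK within 40 minutes, and reduces survival and engraftment without any culture. The same is plausible in rats, but needs testing. I would adopt the first protocol, move released cells to ice at 20 minutes, and inhibit both kinases from harvest through sorting. I would start with the mouse doses, 10 µM SB202190 and 2.5 µM SP600125, at one-tenth strength for harvest and washes. Before committing recipients, I would compare this with a DMSO-only preparation. If the benefit carries over, the pathway markers phospho-HSP27 and phospho-c-JUN should be lower after digestion, and viability higher.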